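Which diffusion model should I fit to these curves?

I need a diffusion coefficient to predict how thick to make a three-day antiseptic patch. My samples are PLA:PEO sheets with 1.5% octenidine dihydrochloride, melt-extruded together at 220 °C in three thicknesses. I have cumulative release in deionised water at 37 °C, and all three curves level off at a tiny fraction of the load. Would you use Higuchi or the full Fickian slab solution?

Fit neither yet. Both normally assume sink conditions, and extrusion that hot can leave octenidine active but barely water-soluble. Your plateau may reflect solubility, whereas surfactant could release most of the load.

Give some powder the same heat treatment and measure its solubility at 37 °C in water and 2 wt% Tween 20. This check matters because published evidence is sparse. Rerun in Tween with volume ≥ 3 × drug load / heated-drug solubility, then fit those curves. Check your chosen thickness in simulated wound fluid, since Tween probably overpredicts delivery.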